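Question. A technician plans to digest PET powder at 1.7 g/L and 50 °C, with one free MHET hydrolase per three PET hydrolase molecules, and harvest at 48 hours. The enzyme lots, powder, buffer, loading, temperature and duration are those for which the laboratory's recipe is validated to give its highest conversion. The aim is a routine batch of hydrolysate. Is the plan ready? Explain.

Model answer. The plan uses a fixed dose of a helper whose value changes during a reaction. Clearing an inhibitor pays only once it would have accumulated, whereas hindrance can act throughout. Thus free MHET hydrolase can give purer product but lower conversion at 24 hours, even at low doses, and become beneficial only around 48. Published experience is mixed, so a new pair or schedule needs its own dose and time comparison.

To be caught out, though, one must use a dose at a time or under conditions for which it wasn't established. Here all of them match, including the late harvest. The technician should run the 1:3 mixture for 48 hours as written.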